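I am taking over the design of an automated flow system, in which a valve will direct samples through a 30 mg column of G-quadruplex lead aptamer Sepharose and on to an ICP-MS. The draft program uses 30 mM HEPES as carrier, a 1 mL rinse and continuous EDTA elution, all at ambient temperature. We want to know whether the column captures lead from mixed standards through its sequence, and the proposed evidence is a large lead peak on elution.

A large peak would only tell me that lead stuck somewhere. HEPES lets control DNA retain lead, and it does not sort lead from cadmium and cobalt. Putting the sorbent behind a valve gives me no reason to expect otherwise.

The carrier is therefore the main change. I want 5 mM MgCl₂ at pH 6.0, with the HEPES gone entirely. With clean standards, this leaves only about a tenth of the lead in a control eluate, against about four fifths for the aptamer. I suspect magnesium crowds lead off nonspecific sites. I also need a poly-T column on a second valve position to see whether that gap survives our plumbing.

Both columns will get this program.

1. I'll hold the carrier and sample rack at 4 °C and jacket the lines. Ambient loading and washing could cost me lead, so the chiller stays unless a recovery comparison shows I can spare it.
2. I'll pump 5 mL of carrier to condition the bed.
3. I'll inject 1 mL of carrier containing 30 ng each of lead, cadmium, cobalt, nickel and zinc, with unspiked carrier as a separate run.
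4. I'll deliver five 1 mL rinses, since the draft's single millilitre separates aptamer from control less clearly.
5. I'll switch to room-temperature 1 mM EDTA, pH 6.0, through an uncooled line, in three 250 µL pulses with a seven-minute pump stop for each. Running cold without stops would spread the lead over about 5 mL.
6. I'll integrate the calibrated signals through loading, rinsing and elution, subtract the blank and divide by the amount injected.

I'll monitor copper too, expecting any that is present to bind both columns and appear in the elution peak.

If the aptamer gives back about 70–80% of the lead, with the four competitors and poly-T lead under about 15%, I'll lock the program. Otherwise I'll rework the rinse first, then the carrier.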